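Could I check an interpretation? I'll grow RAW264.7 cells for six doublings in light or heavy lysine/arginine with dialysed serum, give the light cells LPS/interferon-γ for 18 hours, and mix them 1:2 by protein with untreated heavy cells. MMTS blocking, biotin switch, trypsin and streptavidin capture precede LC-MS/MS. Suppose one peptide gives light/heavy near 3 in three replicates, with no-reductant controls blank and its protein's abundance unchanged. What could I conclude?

The mixing ratio sets the baseline. With one part treated light protein to two parts untreated heavy protein, an unchanged site should give a light/heavy ratio of 0.5. A raw ratio of 3 therefore represents a sixfold increase. Unchanged protein abundance should correspondingly mean a ratio near 0.5 in the unenriched mixture.

Incomplete labelling could inflate the result, because light protein remaining in the control cells would be counted as treated material. Six doublings, however, leave only about 1.6% of the original protein even without turnover, and dialysed serum supplies little light amino acid. That residue would move the baseline to roughly 0.52 and the corrected increase to about 5.9-fold. Producing a ratio of 3 with no real change would require over 60% of the control peptide to be light, which is implausible and would be obvious in the input.

Conversion of heavy arginine to proline could also raise the ratio by diverting signal from the expected heavy peak. This affects only proline-containing peptides, and it would have to remove five-sixths of the heavy signal to explain the result. Losses that large are unlikely and would leave conspicuous satellite peaks.

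The remaining question is chemical identity. Blank no-reductant controls argue against incomplete MMTS blocking and nonspecific capture, although ascorbate, presumably the reductant here, is not perfectly selective for S-nitrosothiols. Since LPS/interferon-γ strongly induces nitric oxide synthase in these cells, S-nitrosation is much the likeliest source.

The supported conclusion is that stimulation increases S-nitrosation of this peptide, as measured by biotin switch, about sixfold per unit of protein. This assumes that 3 is the raw ratio; if the software has already corrected for mixing, the increase is threefold. The site can be assigned if the peptide has one cysteine or the fragment spectra locate the label. The ratio does not reveal what fraction of the protein is modified or whether its function changes.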